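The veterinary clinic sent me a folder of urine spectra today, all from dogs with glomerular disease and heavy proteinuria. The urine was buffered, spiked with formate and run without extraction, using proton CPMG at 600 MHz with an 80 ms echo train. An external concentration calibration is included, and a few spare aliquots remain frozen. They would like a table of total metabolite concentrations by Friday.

My first thought is to integrate and send the table, but this urine contains albumin. CPMG suppresses signal from bound metabolites, so the dogs leaking most protein could appear to have the lowest concentrations. Under fast exchange, a peak widens in step with its loss. I therefore need widths as well as areas, dog by dog.

I will get visible concentrations from the external calibration, allowing for dilution. I cannot rely on internal TSP, since albumin binds it.

Next I will fit one resolved line per metabolite, plus formate, in every spectrum and record the full width at half maximum. Multiplets and overlaps need deconvolving. I must look at the fits, because being 0.1 Hz out moves the factor by about 0.06.

I also need those widths from well-shimmed protein-free standards with the same buffer, temperature and apodization. I can run them tomorrow. Since formate ignores protein, my calculation will be:

Shim = urine formate width − standard formate width.

Excess = urine metabolite width − Shim − standard metabolite width.

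Total = Visible × (0.567 × Excess + 0.9984).

An excess of 0.30 Hz would take 200 µM to about 234 µM. A clearly negative excess would send me back to the fit or standard. The coefficients are empirical and come from one spectrometer, but our field and echo time match. I will add no T₂ correction, as that would count the loss twice, and will note that incomplete T₁ recovery remains uncorrected.

I do not know how well this transfers to dogs, so I will methanol-extract the spare aliquots and compare, hoping for agreement within roughly a tenth. Smaller corrections may gain me nothing.

Vanished peaks, slow exchange and inseparable overlaps are beyond rescue, and branched-chain amino acids may still read low. I will flag those and label the rest as linewidth-corrected estimates of total concentration.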